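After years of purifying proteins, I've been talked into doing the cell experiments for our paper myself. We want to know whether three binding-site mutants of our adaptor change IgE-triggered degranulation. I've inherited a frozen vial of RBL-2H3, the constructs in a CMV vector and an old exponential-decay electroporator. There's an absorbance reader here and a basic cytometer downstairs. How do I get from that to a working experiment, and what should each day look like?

I'd measure beta-hexosaminidase release, an absorbance assay, in antibiotic-selected cells, because untransfected cells dilute transient effects. Endogenous adaptor can also mask mutants, so ideally knock it out and rescue.

Spend two weeks expanding cells in MEM with 15% serum, testing for mycoplasma, freezing stocks and confirming degranulation. Then optimize electroporation with GFP on the cytometer, starting near 250 V and 950 µF, with five million cells and 20 µg endotoxin-free DNA in 400 µL serum-free medium in a 4 mm cuvette.

On day one, transfect empty vector, wild type and mutants, doubling the cuvettes to cover losses. On day two, if your vector carries mammalian neomycin resistance, give every group 0.6 mg/mL G418 for 24 hours, which can remove most untransfected cells. Sensitivity varies, so pilot this with GFP in that vector, checking enrichment and degranulation. For other markers or poor enrichment, make stable pools: start your vector's antibiotic at 48 hours and select for two weeks. Either way, blot for comparable expression.

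On day three, wash away dead cells and seed 50,000 viable cells per well in 96-well plates with 0.5 µg/mL anti-DNP IgE. On day four, wash into Tyrode's buffer containing calcium and BSA, then stimulate with 1 to 100 ng/mL DNP-BSA for 45 minutes at 37°C. Incubate supernatants and Triton lysates for an hour with 1 mM p-nitrophenyl-N-acetyl-beta-D-glucosaminide in citrate, pH 4.5. Stop with pH 10 carbonate and read at 405 nm.

Expect 20 to 50% release, against roughly 5% or less unstimulated. Include ionomycin to bypass the receptor, and repeat with three independent transfections.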